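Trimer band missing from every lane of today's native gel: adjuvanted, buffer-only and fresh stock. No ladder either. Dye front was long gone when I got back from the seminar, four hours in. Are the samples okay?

Your samples are probably fine. The ladder and fresh stock vanished too, so the fault lies with the gel run or staining, and today's result says nothing about the adjuvant.

With the dye front long gone, my first bet is that everything ran off, especially on a low, single-percentage gel. On a gradient gel, though, the largest native markers usually stay put even after a long run, so a complete blank would make me suspect the stain. Reversed leads are the other possibility if nobody saw the dye move downwards, since both dye and protein would have escaped into the upper buffer.

Before discarding the gel, restain it in fresh Coomassie, or silver if you loaded less than about a microgram, and check the very bottom. Spot a little BSA on filter paper to test the old stain. If bands appear on restaining, you may already have your result. If the old stain works and the gel stays blank, the protein is no longer in it.

For the repeat, load 2 to 5 µg per lane alongside an unstained native ladder, with fresh buffers. For blue native on a 3 to 12% or 4 to 16% Bis-Tris gel, use 150 V for roughly 90 to 120 minutes, with G-250 in the cathode buffer. Watch the dye enter the gel, set the power supply's timer to cut off, and stop as the front reaches the bottom. If material is scarce, run just the ladder and stock first.

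Meanwhile, keep the remaining samples at 4°C and rerun them today or tomorrow. If they are still incubating, take them out and note the extra time. Avoid freezing the adjuvanted one, since that can itself cause aggregation. You would only have reason to worry about a sample if its band is still missing when the ladder and fresh stock look normal, and then I'd check it by SDS-PAGE and a conformational antibody ELISA.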